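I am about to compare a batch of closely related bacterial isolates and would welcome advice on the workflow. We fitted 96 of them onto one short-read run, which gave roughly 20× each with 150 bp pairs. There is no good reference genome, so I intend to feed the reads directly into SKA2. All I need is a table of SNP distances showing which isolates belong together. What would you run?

Most people would build with the defaults, but at 20× the required five copies of each k-mer can cost you most real SNPs, producing falsely tight clusters. Instead, run `ska cov` at your chosen k, including your thinnest samples, and inspect the suggested cutoff against the histogram's trough. Pass the value you choose, likely 3, to `ska build --min-count`. Confirm with `ska nk` that totals approximate genome size, then calculate distances. Expect to find about nine SNPs in ten. That figure comes from simulation, so check that your clusters hold at adjacent thresholds.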